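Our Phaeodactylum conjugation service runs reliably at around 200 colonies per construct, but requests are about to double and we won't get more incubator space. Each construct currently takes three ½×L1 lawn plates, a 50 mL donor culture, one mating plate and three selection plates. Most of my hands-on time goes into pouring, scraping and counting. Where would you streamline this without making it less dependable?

I'd cut selection plates first, then share the lawns. Three selection plates held for 10 to 14 days cost 30 to 42 plate-days per construct, against about 12 for lawns and two for mating, and most users need only 8 to 12 clones.

1. Drop to two selection plates at the current loading, then one for routine constructs. If your 200 colonies are the total across three, one should still give about 65. Keep the leftover suspension in L1 in dim light as insurance against early contamination, remembering that outgrowth produces siblings.
2. Stop counting exactly. Photograph each plate and score it as under 20, 20 to 50, or over 50. Count only a reference construct in each batch to catch drift, and keep one no-donor control.
3. Run one or two fixed mating days a week from a pooled harvest. Budget about 10⁸ cells per mating plus 20% spare, and sow only the lawns your measured yield requires. Inspect each before pooling, since one contaminated plate could spoil the batch.
4. Grow the lawns on mating agar, ½×L1 with 5% LB. This can roughly double both the harvest and the colonies per cell mated, so you need fewer lawns and have more margin on one selection plate. A few resident bacteria are fine, but check microscopically for overgrowth.
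5. Pour every two or three weeks with a dispenser, store the plates bagged in the dark at 4°C, and spread with glass beads.
6. Trial exponential liquid cultures, spun down to your usual density, as recipients. This removes lawn pouring and scraping, but they tend to mate less efficiently, so check both the yield and the shelf space the flasks take.

Leave the donor density, mating conditions and recovery time alone, as changing them risks reliability for little saving. If shaker space gets tight, 25 mL of donor resuspended in half the usual volume should cover one mating.

Introduce each protocol change alongside the current method on three or four constructs over two batches, with a pass mark such as 30 pickable colonies. Keep three selection plates for large or potentially toxic constructs and for libraries.

With one selection plate and two lawns, each construct takes about 22 plate-days instead of 50, so double the requests would fit your existing space.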